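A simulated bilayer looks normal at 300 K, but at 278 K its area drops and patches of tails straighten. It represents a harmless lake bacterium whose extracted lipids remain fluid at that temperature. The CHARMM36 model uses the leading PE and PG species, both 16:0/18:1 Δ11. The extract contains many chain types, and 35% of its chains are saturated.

The likely cause is that keeping only dominant species raised saturation to 50% and removed the minor chains that frustrate packing.

Correct saturation first. Give 30% of the lipids two kinked chains and leave one palmitoyl on the others, preserving headgroup ratios. Then change 18:1 Δ11 to oleoyl (Δ9), since a bend nearer mid-chain can make up for the lost diversity.

Other groups have had uneven results with this remedy. Confirm that area, thickness and trans fraction track a full-composition model across temperatures, using microsecond replicates at 278 K.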